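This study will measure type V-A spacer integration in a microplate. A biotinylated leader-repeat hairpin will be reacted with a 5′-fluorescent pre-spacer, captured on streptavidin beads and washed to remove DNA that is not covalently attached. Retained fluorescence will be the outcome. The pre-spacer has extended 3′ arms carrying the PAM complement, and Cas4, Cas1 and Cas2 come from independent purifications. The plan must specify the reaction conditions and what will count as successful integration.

Most people would begin by dispensing one master mix of all three enzymes. We expect that to give only background fluorescence, because type V-A Cas1 can prevent Cas4 from trimming the arms, and untrimmed DNA is not detectably integrated. Our primary condition will therefore expose the DNA to Cas4 before Cas1.

**Calibration.** All wells will contain 20 mM HEPES (pH 7.5), 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. DTT is essential for Cas4. We will vary Cas4 dose and time, checking on gels for a stable shortened species, since overdigestion would also erase the signal. The preferred size is 27–29 nucleotides overall with overhangs of 4–6, and overhangs under 3 do not support full-site joining.

**First addition.** Unless calibration indicates otherwise, about 10 nM pre-spacer will spend 30 minutes at 18 °C with 5 µM Cas4 as the only protein.

**Second addition.** Wells will then receive 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. EDTA and proteinase K will end the reaction, and the protease will be inactivated before capture.

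**Controls.** Each plate will include simultaneous addition, omission of Cas4, a catalytic Cas4 mutant to expose contaminating nucleases, and pre-trimmed DNA without Cas4 to confirm integrase activity. A cleavage gel with and without Cas1 will separate inhibition from inactive enzyme.

**Interpretation.** Success will mean fluorescence reproducibly above the no-Cas4 and mutant wells. Denaturing PAGE will distinguish half-site from full-site products, and any statement about orientation or PAM removal will await junction sequencing.

**Limits.** The basis for staging is qualitative gel evidence from one system, so our own comparison of orders will decide the final protocol. If Cas4 needs Cas1, they will be added together. If two additions are impractical, we will prepare a co-expressed, co-purified three-protein complex.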